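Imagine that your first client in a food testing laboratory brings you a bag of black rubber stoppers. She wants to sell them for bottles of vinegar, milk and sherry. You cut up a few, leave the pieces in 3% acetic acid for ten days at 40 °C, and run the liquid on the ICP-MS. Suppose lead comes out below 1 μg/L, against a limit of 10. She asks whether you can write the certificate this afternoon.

You can report a lead pass for the vinegar. The milk and sherry are still untested, however generous that margin looks.

We all learn that acids dissolve metals, so we expect acid to be the severest challenge. With rubber, that expectation is unreliable. Put certain formulations into 50% ethanol and lead release rises tenfold, even a hundredfold or more, enough to turn this pass into a failure. Nickel can also appear where acid showed none.

So you set up two sets of tubes, one with 3% acetic acid and one with 50% ethanol. Both get fresh replicate pieces, 2 mL per cm², their own blanks, and ten days at 40 °C. Then, element by element, you take the larger result and hold it against the limit.

Why keep the acid? It usually pulls out more zinc and aluminium, and from some rubbers more lead too. Can you predict which way her stoppers will go? You cannot, because the evidence covers too few formulations. You find out by running both.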